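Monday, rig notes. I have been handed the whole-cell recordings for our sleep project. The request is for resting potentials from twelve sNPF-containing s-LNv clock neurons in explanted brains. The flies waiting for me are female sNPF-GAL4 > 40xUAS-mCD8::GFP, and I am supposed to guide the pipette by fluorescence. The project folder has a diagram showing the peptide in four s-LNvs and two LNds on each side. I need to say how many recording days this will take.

Ordinarily I would read eight s-LNv targets per brain off the diagram, but that assumes the driver reports every cell containing the peptide. This one can light up the mushroom bodies while leaving clock neurons undetectable. Even with anti-GFP staining, I should expect essentially no s-LNvs or LNds in females, and under half a cell of each per male hemisphere. Live fluorescence is unlikely to be kinder, and a stronger reporter may barely help.

That expectation comes from sparse data on one line, so I will check ours first. I'll fix each sex separately near ZT20, find the cells by Timeless and PDF, and then score GFP, using the mushroom bodies as my staining control.

Finding twelve targets takes 12/(2rf) brains, where r is labeled s-LNvs per hemisphere and f is the usable fraction of hemispheres. Supposing males gave 0.3 and 0.5, I would need 40 brains before allowing for dim cells or failed seals.

I won't promise dates yet. I'll start a PDF-GAL4 cross today, since that reliably marks the cells I need.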